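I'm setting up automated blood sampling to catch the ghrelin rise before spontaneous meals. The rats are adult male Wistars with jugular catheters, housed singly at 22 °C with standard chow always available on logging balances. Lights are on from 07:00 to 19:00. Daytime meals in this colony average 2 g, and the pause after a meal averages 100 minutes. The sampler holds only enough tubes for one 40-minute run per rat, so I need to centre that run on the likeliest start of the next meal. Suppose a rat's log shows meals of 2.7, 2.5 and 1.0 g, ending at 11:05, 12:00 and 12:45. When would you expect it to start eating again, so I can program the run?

Your colony averages imply about 50 minutes of pause per gram eaten. Applied to the last meal alone, that gives 13:35, while the average pause gives 14:25. But this rat has eaten 6.2 g in under two hours, roughly three ordinary meals, and both of its pauses were short.

Chow does more than register on the balance. It takes up water, sits in the stomach and feeds the intestine long after eating stops. The final gram therefore landed on top of much of the previous two meals, and it may have been small because the rat was already fairly full. I would expect that backlog to delay both the next meal and the ghrelin rise.

How long depends on emptying. At a fixed gram per 50 minutes, the whole 6.2 g would last until about 16:15. That is probably too late, because a fuller stomach generally delivers food faster. Suppose instead that gut contents halve every 100 minutes, so that an average rat cycles between 4 g after eating and 2 g when it restarts. This rat would hold about 5.2 g at 12:45 and restart near 15:00. If emptying scales with the square root of the load, and meals begin near empty, I get about 14:35. These are assumed kinetics, but both give a longer pause than average.

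The short pauses could mean this is simply a hungry rat, though two intervals are weak evidence against that much food. Spillage could inflate the weights, but none of them is implausible. Lights-off is too distant for the evening feeding surge to matter much, and 22 °C is presumably already reflected in your averages. Blood withdrawal could disturb the animal, but small remote draws should do little to its timing.

I would centre the run on 14:50, sampling from 14:30 to 15:10. Beforehand, check that timing against similar daytime meal clusters in your existing logs. I am fairly confident that 13:35 is too early, but spontaneous meals vary enough that even this window has less than an even chance of catching the start.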